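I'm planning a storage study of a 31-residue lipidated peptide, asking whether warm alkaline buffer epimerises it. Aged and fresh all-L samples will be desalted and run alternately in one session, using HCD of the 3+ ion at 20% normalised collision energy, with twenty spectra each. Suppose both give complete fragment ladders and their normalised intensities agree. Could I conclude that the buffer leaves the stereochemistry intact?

Instrument drift would be most people's first objection, and alternating the samples deals with it.

My concern is that you would be drawing a negative conclusion from a measurement never shown to give a positive. When a readout is insensitive to a change, altered and unaltered material agree, however rich the data look.

Your complete ladders would show that 3+ breaks along the whole backbone, but say nothing about its response to inversion. In the lipidated 31-mer for which this approach is established, 3+ fails to reveal central D-residues that 4+ locates, and the cause is unknown. You could thus approve a buffer that damages the peptide.

Run the study on 4+, at the same energy and replication. Look among the doubly charged y ions for a significant gain in normalised intensity over fresh material, which is expected about one or two bonds C-terminal to an inverted residue. If possible, include a known central epimer mixed into all-L peptide, which should show such a gain. Even then, word a flat result narrowly. Detection is supported only for roughly positions 11 to 21, and is unproven below about a quarter epimer, so report only that no substantial central epimer was detected from 4+.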